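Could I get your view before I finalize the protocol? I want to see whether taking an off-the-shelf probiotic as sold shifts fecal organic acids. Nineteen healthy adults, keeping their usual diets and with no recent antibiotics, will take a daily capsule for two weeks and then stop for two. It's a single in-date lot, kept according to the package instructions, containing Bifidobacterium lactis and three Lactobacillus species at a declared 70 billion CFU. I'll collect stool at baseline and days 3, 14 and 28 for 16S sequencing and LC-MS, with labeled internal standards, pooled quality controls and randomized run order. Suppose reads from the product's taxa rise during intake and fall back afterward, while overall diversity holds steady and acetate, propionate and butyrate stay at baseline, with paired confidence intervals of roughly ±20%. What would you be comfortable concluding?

Starting at the capsule, some organisms will die in storage or transit, and 16S counts their DNA regardless. That would matter if you were claiming survival or colonization, but you are testing the product as sold, so those losses are part of the treatment. The rise and fall in reads supports intake and passage.

Any active cells would make mainly lactate and acetate. Resident bacteria can convert these to butyrate or propionate, and the colon absorbs roughly 90–95% of short-chain fatty acids, so stool holds only the remainder. Production could therefore change without your seeing it, but that remainder is what you set out to measure. Include lactate and succinate if you want to speak about organic acids more broadly.

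After collection, stool keeps fermenting, and free acids can evaporate during drying. Your labeled standards correct for extraction, derivatization and ionization losses only from the moment they are added. Handling would have to differ systematically between visits or overwhelm the original concentrations to hide a substantial shift, which is unlikely with prompt freezing of sealed, homogenized samples and a consistent mass basis.

I would finalize the protocol. With those results, I'd be comfortable saying that two weeks of this product transiently increased its taxa's DNA in stool, without a detectable change in overall diversity or in fecal acetate, propionate or butyrate in healthy adults. Average shifts beyond about 20% are unlikely, while smaller shifts and changes in colonic production remain open.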